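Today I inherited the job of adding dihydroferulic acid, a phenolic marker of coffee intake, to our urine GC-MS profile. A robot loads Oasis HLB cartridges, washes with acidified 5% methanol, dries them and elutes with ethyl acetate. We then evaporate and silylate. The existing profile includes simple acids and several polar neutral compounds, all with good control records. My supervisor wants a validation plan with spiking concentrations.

My first instinct is to copy the concentrations from another acid, but that assumes similar recovery. With this wash and eluent, HLB can yield only around a tenth of certain phenolic acids while their neighbors come through intact. Using GC cannot restore what never reaches the vial. Bond Elut Plexa may solve that problem and create a similar one for our polar neutrals. The evidence is sparse, the cause is unsettled and I have no figure for this compound, so a sorbent comparison has to come first.

1. I will take one urine pool and the complete standard mixture through both sorbents. Each needs unspiked blanks, three portions spiked before loading and three eluates spiked afterwards, all derivatized together.
2. I will divide the mean area for early spikes by that for late spikes and multiply by 100. Coffee metabolites will probably be in the pool, so I need a labeled analog. A result well over 100% would send me looking for interference.
3. Where recovery is poor, I will test the load effluent, the wash and an extra methanol elution, drying each thoroughly before silylation. Material in the first two was poorly retained, and material in the third was left behind by ethyl acetate.
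4. I will correct large losses with another sorbent or eluent, because heavier spiking only flatters the controls. If I must compromise, the compounds needing most sensitivity win, and those recovering badly get their own labeled standards.
5. I will strengthen the wash by five percentage points of methanol at a time, settling below the point where anything declines.
6. I will check low-level precision and divide late-spike area by solvent standard area in both dilute and concentrated urines. In GC, matrix can raise the response as well as lower it.

That matrix factor multiplied by fractional recovery will tell me how much signal to expect, and I can then choose the spiking concentrations.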